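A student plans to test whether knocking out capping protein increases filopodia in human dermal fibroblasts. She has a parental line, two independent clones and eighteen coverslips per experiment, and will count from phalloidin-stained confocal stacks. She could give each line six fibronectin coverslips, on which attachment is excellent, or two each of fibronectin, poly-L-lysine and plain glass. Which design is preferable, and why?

The first design repeats a single mechanical environment, chosen because cells hold it well. Yet the grip that makes cells convenient to image can also stop them from protruding, probably by increasing the membrane tension that growing filaments must overcome. Replication reduces noise, but leaves such a bias untouched.

Here fibronectin supplies the grip and filopodia are at risk. Six coverslips could give a precise difference of about zero, from which she would wrongly infer that the knockout cannot induce them.

The second design is preferable. Mouse fibroblasts lacking capping protein respond to fibronectin with dense stress fibers and roughly twice the usual number of focal adhesions, and show no surplus of filopodia. On glass or poly-L-lysine they form many. Human fibroblasts may or may not do likewise, and varying the substrate is how she can find out.

She should use fibronectin at 20 µg/mL for an hour, try poly-L-lysine at 0.01% for 30 minutes, and seed sparsely in the same medium throughout. Gentle fixation in prewarmed 4% paraformaldehyde for 20 minutes will help retain poorly attached cells. She should then subtract the parental count from each clone's count, surface by surface. A larger difference on the weak surfaces would indicate masking, provided that time-lapse imaging shows the projections growing outward.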